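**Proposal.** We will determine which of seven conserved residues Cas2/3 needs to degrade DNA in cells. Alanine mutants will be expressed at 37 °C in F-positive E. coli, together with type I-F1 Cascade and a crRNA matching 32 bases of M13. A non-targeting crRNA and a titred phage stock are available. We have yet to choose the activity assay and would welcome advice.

**Review.** Each mutation damages one stage of a process while leaving an earlier stage intact. If the intact stage can produce the measured effect independently, the damage will go unrecorded. Microscopists face this with lamins, which stay at the nuclear edge both by assembling into a mesh and through a lipid tail. A mutant that assembles badly can look normal until the tail is removed.

Here the intact stage is target binding. With phage to hand, plaque counts will be tempting, but this Cascade can suppress M13 in the complete absence of Cas2/3. All seven residues could then appear dispensable. The non-targeting crRNA would give no warning, because it eliminates binding and degradation together.

Equal protection would thus be no evidence of retained activity, and I recommend a transformation assay. Use a multicopy plasmid with the protospacer and PAM, and a non-target plasmid in parallel. Plate serial dilutions with inducer and selection for every plasmid, and express interference as non-target divided by target colonies per microgram, over at least three independent experiments. Cascade alone has a marked partial effect on this score. Include it as the baseline, confirm that wild type stands clearly above it, and credit mutants only with the excess.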